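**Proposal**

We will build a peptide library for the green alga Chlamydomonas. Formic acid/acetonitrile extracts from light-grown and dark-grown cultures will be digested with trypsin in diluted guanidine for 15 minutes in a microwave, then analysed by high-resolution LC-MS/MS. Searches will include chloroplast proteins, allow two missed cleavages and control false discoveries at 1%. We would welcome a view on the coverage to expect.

**Review**

My concern is that eligibility is settled in advance, using expectations from a different kind of sample. Such rules lose whole classes of true positives, while the remainder appears to vindicate them. Neuroscientists meet this when they count only inhibitory synapses bearing the marker gephyrin: small synapses on cell bodies drop out, and the retained ones look misleadingly large.

Your search presumes that trypsin has almost finished, yet you give it only a quarter of an hour. I suspect that many long products will never be scored, so coverage will be poorer than your spectra could support.

In bacterial extracts handled like this, most peptides can be heavily miscleaved, and permitting five missed cleavages instead of two typically raises the count about 2.4-fold. I cannot promise that factor for an alga, so please determine the limit directly. Make a histogram of precursor masses from the raw files, unassigned spectra included, and inspect the share above 3,000 Da. Open the search to about 6,000 Da and step from two missed cleavages to five at 1% false discoveries, continuing until counts flatten. Confirm that the additions contain extra uncut sites and score well above decoys, then build the library at that limit.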